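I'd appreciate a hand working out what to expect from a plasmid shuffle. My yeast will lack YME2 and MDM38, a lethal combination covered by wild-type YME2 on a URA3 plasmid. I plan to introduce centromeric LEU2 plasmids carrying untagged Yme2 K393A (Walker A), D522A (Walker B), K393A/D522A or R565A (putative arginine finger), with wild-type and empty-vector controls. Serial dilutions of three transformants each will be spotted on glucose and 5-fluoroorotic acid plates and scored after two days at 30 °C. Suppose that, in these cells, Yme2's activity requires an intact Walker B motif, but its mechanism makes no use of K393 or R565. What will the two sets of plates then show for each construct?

On glucose, your cells can keep wild-type YME2. The 5-fluoroorotic acid kills those expressing URA3, leaving cells that have lost the covering plasmid and depend on the test allele. Pre-grow with uracil and without leucine so that loss can occur. The drug and acidic medium slow growth somewhat, but your wild-type control shares that burden.

Could a substitution destabilize Yme2? To change the prediction, K393A or R565A would have to reduce protein below the level needed for viability. Single alanine changes at such exposed motif positions usually preserve folding, and there is no tag to add strain. Instability would not alter the prediction for D522A, although a blot would help when attributing its failure to the motif.

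D522A might also poison mixed oligomers on glucose, but with roughly comparable wild-type dosage, inhibition strong enough to prevent growth is unlikely.

I expect all six strains to grow on glucose. On 5-fluoroorotic acid, wild type, K393A and R565A should grow similarly, while D522A, K393A/D522A and empty vector should fail, apart from occasional resistant colonies. The double mutant fails because it still lacks an intact Walker B motif.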